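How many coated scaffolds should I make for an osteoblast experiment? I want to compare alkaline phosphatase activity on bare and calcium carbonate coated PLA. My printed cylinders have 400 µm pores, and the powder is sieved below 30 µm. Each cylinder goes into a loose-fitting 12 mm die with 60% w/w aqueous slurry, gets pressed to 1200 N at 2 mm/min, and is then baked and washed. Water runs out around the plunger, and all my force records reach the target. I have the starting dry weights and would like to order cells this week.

Change the pressing speed before settling on numbers, or you may compare bare PLA with nearly bare PLA. At 2 mm/min, water probably drains away and stiffens the slurry before it enters even these wide pores. Powder packed outside the scaffold can still carry 1200 N.

Confirm on a spare that this force is below yield. Then press in displacement control at 100–200 mm/min straight to the target and stop. If a spare shows overshoot, lower the stop trigger and keep the speed. Bake with the packed powder in place, just above the measured melting peak, using 155 °C for 45 minutes if yours is 150 °C. Cool, sonicate in water for 30 minutes, and dry.

Mass gained divided by final mass should be roughly 6–8%. Evidence for the speed effect is preliminary, so weigh and section your existing pieces alongside the new ones. Once the interiors are coated, run a cell pilot using independently coated batches. Base your sample size on its variance and the smallest activity difference you care about.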